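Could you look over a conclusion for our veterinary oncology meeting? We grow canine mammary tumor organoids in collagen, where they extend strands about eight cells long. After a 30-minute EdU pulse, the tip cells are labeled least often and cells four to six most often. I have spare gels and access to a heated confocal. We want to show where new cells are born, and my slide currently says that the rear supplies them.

Hold that slide until you have located mitosis. Cells in 3D strands can copy their DNA at the rear and swap forward during G2, so your poorly labeled tips could be dividing most often.

First, score each rank from the tip for S (EdU), M (phospho-histone H3), G2 (cytoplasmic cyclin B1 without phospho-histone H3), and Ki-67. Plot G2/S and M/Ki-67 beside the raw fractions. Both ratios should be flat if cells keep their places and phase durations are uniform. A tipward rise suggests drift, while the raw M fraction predicts divisions per cell. Two-color FUCCI cannot substitute, because it merges S with G2.

Next, pulse spare gels with EdU for 15 to 120 minutes and fix immediately. With drift, young, EdU-positive G2 cells will sit near the S cells, and older, unlabeled ones will sit farther forward.

Results differ between labs, so check your canine cultures on the confocal. Count divisions per cell-hour at each rank, and average signed velocity relative to the tip over about a hundred tracks aligned backward from division.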